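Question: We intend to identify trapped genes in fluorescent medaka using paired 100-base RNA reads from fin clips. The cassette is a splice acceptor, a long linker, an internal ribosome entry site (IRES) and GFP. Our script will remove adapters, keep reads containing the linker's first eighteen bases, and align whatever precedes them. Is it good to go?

Best answer: Your filter recognises a single landmark on a processed molecule. When processing destroys a landmark, its owner seems to vanish. An antibody can similarly miss a protein after enzymatic sugar removal, possibly because its binding site has changed.

Here, any message spliced past the linker would be discarded, and its gene perhaps never identified. A brightly fluorescent trap can use a cryptic acceptor just before the reporter, losing both linker and IRES. That rests on one mosquito construct, so check it in medaka.

Filter instead on GFP's first coding bases, in both orientations, with a string absent from the genome and a mate matching GFP. Take the junction to be wherever the upstream sequence departs from the cassette, and trim there before aligning.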